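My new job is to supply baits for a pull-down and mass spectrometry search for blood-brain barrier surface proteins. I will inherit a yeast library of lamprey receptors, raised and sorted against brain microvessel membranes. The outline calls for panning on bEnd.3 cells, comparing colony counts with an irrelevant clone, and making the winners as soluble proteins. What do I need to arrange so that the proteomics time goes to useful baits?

The baits decide what we identify, so I need to know what the panning rewards. This kind of pool can begin with around threefold better recovery on decellularized matrix than on living cells. It could beat the irrelevant clone handsomely and still give me baits with no cell-surface target. Perhaps matrix travels with the membranes, or perhaps prepared plates hold sticky clones on dextran sulfate, DNA or debris. Neither idea has been tested.

The main change I need is to remove matrix binders before the yeast meet cells, in the first round and every one after it.

1. I will grow bEnd.3 to about 90% confluence, then continue for 4–6 days in 5% dextran sulfate of about 500 kDa to encourage deposition. Each round needs a plate, so I will stagger the cultures.
2. I will decellularize without enzymes and confirm that matrix is still present.
3. Working at 4°C from here on, I will block the matrix plate and a normally grown, confluent cell plate in PBS with 1% BSA for 30 minutes.
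4. I will rock induced yeast on the matrix for two hours, at about 0.85 × 10⁶ per cm².
5. I will gather the unbound yeast with two washes, put them on the cells at once, and rock for another two hours.
6. After three washes, I will recover the cell-bound yeast for regrowth.
7. I will also count the matrix-bound yeast, and express each recovery as a fraction of the yeast applied to that plate.

Within three rounds, the balance can swing to more than tenfold in favor of cells. I couldn't credit that to subtraction alone, since the procedure hasn't been set against delayed, collagen-only or no subtraction. For choosing baits, the preference itself is what I need. I will start the matrix cultures first and book the mass spectrometer once the pool clearly favors cells.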